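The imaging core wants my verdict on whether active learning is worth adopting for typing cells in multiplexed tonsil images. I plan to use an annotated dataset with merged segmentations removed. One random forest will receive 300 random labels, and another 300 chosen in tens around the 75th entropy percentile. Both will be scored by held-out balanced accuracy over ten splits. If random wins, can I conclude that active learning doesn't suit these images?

One lucky split shouldn't decide this, since I'm averaging over ten.

However, I'd be judging a method by a toned-down version of it, and performance needn't change smoothly between the two. A rule confined to middling scores may forfeit both the valuable extremes and the spread that chance provides.

For doublet-filtered single-cell expression data, the 75th-percentile rule loses to random even though maximum-entropy selection beats it, probably because rare types and hard boundaries concentrate at the top. My marker intensities could behave similarly, though for images that is only a suspicion. A win for random would count against this one rule, and I could talk the core out of a useful method.

The comparison needs a third arm, because moderate uncertainty can't stand in for maximum uncertainty. With merged cells already removed in their own step, I'll label the ten highest-entropy cells per round, using the same starting cells, 300-label budget and ten splits. If images behave like expression data, that arm should beat random. I'll advise against uncertainty sampling here only if it also fails to do so.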